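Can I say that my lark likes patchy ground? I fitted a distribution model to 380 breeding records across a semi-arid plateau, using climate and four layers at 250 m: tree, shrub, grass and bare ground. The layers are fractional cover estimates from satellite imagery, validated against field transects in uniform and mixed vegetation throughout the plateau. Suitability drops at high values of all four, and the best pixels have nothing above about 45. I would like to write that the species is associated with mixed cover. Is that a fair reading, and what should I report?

**Best answer**

Yes, that is a fair reading.

Curves like yours are a worry when the layers are consensus scores, made by merging several classified maps. Those scores reflect agreement as well as cover, so a pixel that the maps dispute scores low in every class and looks like a mosaic. With such layers, you would map each pixel's largest class score and hold back habitat claims if the suitable sites fell where it was low.

Your layers, however, estimate fractional cover and were validated on the ground, including in mixed vegetation. A pixel whose largest value is 45 holds a real mixture, within the product's measurement error. You can interpret the model in the normal way.

1. Confirm that the background points represent the area that was searched and that the birds could reach. Otherwise, survey effort can pass for habitat selection.

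2. Evaluate the model with spatially blocked cross-validation, and see whether the curves keep their shape across folds.

3. Plot each response over the range actually observed. Fractions that sum to 100 cannot change independently, so leave one out as a reference in a regression, or show predictions for realistic combinations.

4. Give the median and spread of each fraction at breeding records and at background points. This tells readers which mixture the larks use, in ordinary percentage cover.

5. State the pixel size, the imagery dates and the product's reported error, and avoid interpreting differences too small for it to resolve.

If the pattern holds across folds, write, "Breeding suitability was highest in mixed cover at the 250 m scale and declined where any one cover type dominated." I would choose "mixed" over "patchy", because the fractions describe how much of each type is present and do not describe its arrangement within the pixel.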